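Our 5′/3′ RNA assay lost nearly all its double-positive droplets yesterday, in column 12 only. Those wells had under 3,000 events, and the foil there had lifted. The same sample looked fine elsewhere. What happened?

The seal almost certainly failed over column 12, letting those wells evaporate during cycling. That shrinks and breaks droplets, which the reader then rejects, and the survivors may amplify poorly. A low count alone wouldn't change the double-positive fraction, so one or both signals probably also weakened or shifted across your thresholds. Since the same sample looked fine elsewhere, there's no reason to suspect your RNA stock.

Exclude those wells rather than trying to rescue them with new thresholds. You can use the others if they have at least 10,000 accepted droplets and normal clusters, but look closely at column 11 and the corners for milder damage. If that leaves too few replicates, repeat from a fresh aliquot.

The likeliest reason for the lift is foil placed off centre or a plate sitting unevenly in the sealer. Seat the plate flat in its support block, use a single sheet of pierceable foil with the red stripe up, and make sure it covers both end columns. On a PX1, the usual setting is 180 °C for 5 seconds. Let it reach temperature first, and keep the block outside between plates so it doesn't heat your droplets. Before cycling, look for a complete ring impressed around every well.

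The quickest test is to seal a spare plate with water in the outer columns, inspect it and run your usual program. Faint rings on one side before cycling point to the sealer or plate seating. A good seal that lifts during the run points more towards uneven lid pressure or plate warping, so check that you have the recommended plates and try another cycler. If the sealer is uneven, borrow another and have yours checked.

On the next run, put the same sample in column 12 and a central column. Matching droplet counts and linkage will confirm the fix. Until then, keep precious samples away from that edge.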